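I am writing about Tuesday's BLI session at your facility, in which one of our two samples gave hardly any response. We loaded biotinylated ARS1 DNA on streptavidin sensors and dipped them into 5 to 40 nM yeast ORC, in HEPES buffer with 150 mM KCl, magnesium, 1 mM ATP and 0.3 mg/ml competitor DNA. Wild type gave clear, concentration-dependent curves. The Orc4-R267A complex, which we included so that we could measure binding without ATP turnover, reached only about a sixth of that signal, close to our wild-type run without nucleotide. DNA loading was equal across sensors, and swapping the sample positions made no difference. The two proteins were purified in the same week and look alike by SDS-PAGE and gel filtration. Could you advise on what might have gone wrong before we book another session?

The session itself looks sound, given your loading and position controls, and the likeliest cause is the mutation itself. Besides blocking hydrolysis, Orc4-R267A can lose ATP-stimulated origin binding at salt and competitor levels like yours, leaving it close to wild type without nucleotide. It can look normal in milder conditions, probably because these hide the weakness.

For the next session, I suggest wild type with 1 mM ATPγS, which binds about as well as with ATP and gives you little turnover. It is slowly hydrolysed, so check turnover in long runs, and do not assume that the dissociation rate matches that with ATP. Keep nucleotide in the baseline and dissociation wells too, and include a mutated ARS1 sensor for specificity.

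Before rebooking, confirm this by gel shift with both proteins from about 2 to 200 nM in your BLI buffer, with no nucleotide, ATP or ATPγS. Preincubate with nucleotide for 15 minutes. Below saturation, I expect either nucleotide to stimulate wild type but do little for the mutant. If the mutant binds well with ATP here, check that Tuesday's dilutions really contained ATP and magnesium, particularly if its stock was dilute and contributed more storage buffer. Faster dissociation in your existing traces would also favour weaker binding over simply having less active protein.

If you still need the mutant, compare 50 and 150 mM KCl, with and without competitor, and use it only where it matches wild type. Should it fail even in mild buffer, suspect the preparation, since neither SDS-PAGE nor gel filtration measures activity. Remeasure both concentrations, check A260/A280 for copurifying nucleic acid, and sequence the expression constructs, including ORC1, before making a fresh preparation.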